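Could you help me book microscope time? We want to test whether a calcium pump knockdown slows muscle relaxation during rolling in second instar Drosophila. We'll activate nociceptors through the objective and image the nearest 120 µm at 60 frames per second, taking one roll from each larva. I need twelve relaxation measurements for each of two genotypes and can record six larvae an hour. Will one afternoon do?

Habituation would be the usual threat to such a schedule, but with one roll per animal you can forget it.

Your arithmetic does assume that every trial displays the event you want, although you provoke the movement from one side and see only that side. An animal that steers by the stimulus will tend to line itself up the same way each time, leaving part of its movement consistently out of sight.

In a roll, muscles shorten as they enter the C-bend and relax as they leave it, and your section captures only one of those phases. Perhaps surprisingly, larvae roll toward the side where their nociceptors fire. Light through the objective probably excites the closest ones most, and about four rolls in five show contraction. Your afternoon would leave you with only two or three relaxing views per genotype, too few to judge the knockdown.

The booking therefore depends on the trigger, which seems to determine the phase you mostly get. If you keep it, allow about six rolls per usable recording. That means 72 larvae per genotype, or 24 hours of imaging in all, to be revised if the knockdown's yield differs. Alternatively, activate the downstream Goro command neurons in both genotypes. This yields both views, but measure the proportion in a pilot before booking less time.

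Either way, log phase separately from direction, because equal clockwise and counterclockwise counts won't reveal the shortage. Report all the counts, and compare genotypes using relaxing views alone.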